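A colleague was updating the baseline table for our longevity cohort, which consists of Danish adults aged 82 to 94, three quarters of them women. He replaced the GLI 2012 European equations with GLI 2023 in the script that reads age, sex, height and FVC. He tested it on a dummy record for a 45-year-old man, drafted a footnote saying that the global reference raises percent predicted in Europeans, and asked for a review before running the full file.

The footnote probably has the direction backwards for this cohort. Europeans do gain at 45, so the dummy record could not expose the problem. At average height, however, GLI 2023 predicts more FVC than any 2012 group once women pass about 78 and men about 91. Most of our women will lose points, and the mean may well drop.

The likely reason is that each ancestry group kept one weight per sex throughout life. The oldest weighted data remained largely European, and the newly fitted curve appears to have flattened as their larger volumes took over. The earlier equations impose no ceiling on it.

Before writing the footnote, he should plot both predictions across our actual ages and heights for each sex. He should then calculate old score × old prediction / new prediction for everyone and tabulate the changes on either side of the crossover. A parallel analysis with GLI 2012 Other, which retains the former age curve, belongs beside the recommended GLI 2023 if it alters our conclusions. Sparse reference data leave it unclear which better describes healthy people this old.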